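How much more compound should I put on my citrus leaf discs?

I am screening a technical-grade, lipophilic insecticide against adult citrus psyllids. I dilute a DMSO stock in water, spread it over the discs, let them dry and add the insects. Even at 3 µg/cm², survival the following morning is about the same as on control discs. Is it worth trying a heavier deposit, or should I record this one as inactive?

Accepted answer: Keep your rates for now and add 0.01% Tween-80 to the water, including the controls. Without a surfactant, even a heavy deposit of an active lipophilic compound can do next to nothing. Better spreading and uptake on waxy surfaces is the likely explanation, though it is unconfirmed.

Bring 1 mL of 1% aqueous Tween-80 to 100 mL with water. Dilute your stocks into this, keeping DMSO at roughly 0.1% everywhere. Include much lower rates too, since the effective deposit may drop sharply. Once the discs dry, confine the adults to the treated surface.

Count intoxicated and dead insects separately after one, two and three days. An overnight reading can be too early even with surfactant. Control losses should remain under 10%, and corrected mortality is (T − C)/(1 − C), using the treated and control fractions dead.

This has been established for few compounds, so include surfactant-free discs at matching rates with their own controls. Only if both sets fail should you try other adjuvants or heavier deposits. Always quote the vehicle with your result.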